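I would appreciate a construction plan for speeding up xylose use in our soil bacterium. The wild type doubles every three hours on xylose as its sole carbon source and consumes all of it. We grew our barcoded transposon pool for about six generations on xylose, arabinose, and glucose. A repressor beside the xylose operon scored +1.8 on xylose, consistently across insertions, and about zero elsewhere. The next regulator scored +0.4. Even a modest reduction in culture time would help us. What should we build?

Make an in-frame deletion of the top repressor and test it against the wild type.

A leading score can be deceptive when the parent cannot grow on the substrate. Most of the pool then stands still, so a barely growing mutant becomes hugely enriched, and it can be worth building a double deletion with a weaker repressor hit straight away. Your wild type doubles every three hours on xylose and finishes the sugar. Its whole pathway already operates, and your mutants gained ground on competitors that were really growing.

You can therefore read the score in the ordinary way. Fitness is approximately log2(final abundance/initial abundance), relative to a typical gene, so +1.8 means nearly two extra doublings during the experiment. The regulator at +0.4 gives you no reason to build more strains.

Verify the deletion by sequencing, then run replicated growth curves on xylose and compare lag, rate, and final density. Include arabinose and glucose to catch any cost. If the clean deletion shortens your culture time, use it.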